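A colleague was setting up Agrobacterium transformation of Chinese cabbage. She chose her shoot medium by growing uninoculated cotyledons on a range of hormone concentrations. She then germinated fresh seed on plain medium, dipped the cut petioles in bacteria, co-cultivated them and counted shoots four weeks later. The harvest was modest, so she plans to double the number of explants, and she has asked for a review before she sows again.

Doubling the explants doubles the work while leaving each one just as unproductive. Infection commonly costs about a third to two thirds of the shoots, and two changes address that loss.

First, she should germinate the sterilised seed on medium containing 50 µM tenoxicam, which dampens plant immunity, and leave it out of every later medium. Treating the donor seedlings can give roughly 40% more shoots after infection. Adding the drug alongside the bacteria seems more natural, but she should expect no benefit during co-cultivation or shoot induction. Defences may need to be lowered in advance, although that explanation is unproven.

Second, she chose her hormones on uninfected tissue, and infected tissue can need more auxin. She should hold cytokinin constant and try her present NAA concentration and several higher ones on inoculated explants.

Evidence for the timing is limited, so she should compare treated and solvent-only seedlings, ideally in three replicates of 50 explants, with uninfected explants as a reference. The score is total shoots divided by explants at 25–30 days, with transgenic shoots tallied separately.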